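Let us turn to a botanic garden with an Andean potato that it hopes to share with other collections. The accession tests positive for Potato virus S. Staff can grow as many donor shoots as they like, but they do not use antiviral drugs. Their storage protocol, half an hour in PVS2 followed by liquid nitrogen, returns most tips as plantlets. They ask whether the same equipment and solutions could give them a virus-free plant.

They probably can, provided they accept losing nearly every tip. A storage protocol is designed to keep cells alive, and that probably includes infected ones close to the meristem. To remove this virus, they should stretch the PVS2 step until shoot regrowth after freezing drops to about 3–5%.

How they reach that low figure matters. Skimping on PVS2 also depresses regrowth, but the virus tends to remain. An hour or an hour and a half is unlikely to be enough, and even the longest soak needs the freeze afterward. Why the combination works is still unsettled.

Here is the sequence for your notes. First, excise apical tips 1 mm long and preculture them in sucrose, using 0.3 M for 24 hours and 0.7 M for 16. Second, apply PVS2 at 22°C, with pilot batches at 135 minutes and 15 minutes either side. Third, freeze on foil for an hour in liquid nitrogen. Fourth, thaw in 1.2 M sucrose brought to 40°C beforehand, and allow 20 minutes at room temperature. Fifth, give them one night on 0.6 M sucrose, and begin culture on recovery medium with a week of darkness.

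Sixth, choose the exposure by counting real shoots. A plate can be full of living tissue and still yield hardly any plants.

Seventh, work out the full run. Call the regrowth fraction times the clean fraction y. To be 95% sure of at least one clean plant, freeze ln(0.05)/ln(1−y) tips. Taking y as roughly one in 60 suggests 180, and the uncertainty justifies more.

Finally, use RT-qPCR on every plant after three months, and on the negatives again once they have spent three months in the greenhouse. Experience with this treatment is scant, so the garden should regard the numbers as starting points and distribute nothing until both tests are clear.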